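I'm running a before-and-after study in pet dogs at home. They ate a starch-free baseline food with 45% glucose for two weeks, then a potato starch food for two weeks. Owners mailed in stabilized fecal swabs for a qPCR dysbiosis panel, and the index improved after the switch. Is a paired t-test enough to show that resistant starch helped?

No, because the dogs may just have been recovering from your baseline food. So much glucose can trigger diarrhea, probably osmotic, and disturb the microbiota. This may not happen everywhere, as findings are mixed, so ask owners for stool diaries or photographs before testing anything.

If baseline stools were normal, this concern fades. If they were runny, you have at most one tolerated diet, and the resistant starch effect cannot be determined. Without records, report diarrhea as a likely explanation. Any repeat should use a digestible-starch baseline piloted for tolerance.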